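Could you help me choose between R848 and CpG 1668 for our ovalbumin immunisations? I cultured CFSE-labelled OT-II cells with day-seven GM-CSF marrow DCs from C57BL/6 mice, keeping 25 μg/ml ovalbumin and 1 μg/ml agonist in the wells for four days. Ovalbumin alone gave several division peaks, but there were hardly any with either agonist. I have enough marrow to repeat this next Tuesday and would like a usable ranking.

Your agonists are probably inducing nitric oxide and prostaglandin E2 (PGE2), which together stop division. Tuesday's repeat must block both, since a nitric oxide synthase inhibitor alone will barely help.

1. Seed 1×10^5 DCs and 5×10^5 OT-II cells per well in 48-well plates, with vehicle or agonist, each with and without ovalbumin.
2. Give each condition solvent, 40 μM L-NMMA, 10 μM indomethacin to block cyclooxygenase, or both inhibitors from the start.
3. Include uninhibited wells with 0.1 μM cognate peptide, which may break your tie.
4. On day four, record CFSE dilution, live counts, CD4 death, nitrite by Griess assay and PGE2 by ELISA.
5. Divide each response by ovalbumin alone under the matching inhibitor treatment.

Keep the rescued and uninhibited results side by side. If R848 leads after rescue but suppresses more and induces more of both mediators without drugs, CpG could still be the better adjuvant. That predictor has little evidence behind it, so settle the choice by measuring expansion in mice around day eleven.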